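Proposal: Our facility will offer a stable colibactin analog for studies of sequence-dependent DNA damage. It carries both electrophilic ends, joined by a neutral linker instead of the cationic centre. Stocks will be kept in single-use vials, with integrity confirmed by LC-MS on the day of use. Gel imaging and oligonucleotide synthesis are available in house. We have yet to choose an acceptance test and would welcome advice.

Review: Degradation would be most people's concern, but same-day LC-MS covers it.

What remains untested is targeting, since a recognition element has been traded for stability. An element that assists binding in one place and obstructs it elsewhere leaves two changes behind when removed, and together they can overturn a preference.

The cation probably assists at AT-rich sites and obstructs at guanines. Users could thus attribute GC-centred damage to colibactin, which largely avoids it.

Intact electrophiles don't guarantee the original target: on limited evidence, this analog prefers GC centres and barely crosslinks the native site. Build a panel of single-site duplexes with single and double GC substitutions at central, reacting and flanking positions. Compare the analog with natural colibactin, matching pH where possible. Set each exposure below saturation on that agent's best substrate, rank crosslinked fractions within each agent, and map the reacting bases. Accept it only if rankings and positions match, including where colibactin fails to crosslink.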